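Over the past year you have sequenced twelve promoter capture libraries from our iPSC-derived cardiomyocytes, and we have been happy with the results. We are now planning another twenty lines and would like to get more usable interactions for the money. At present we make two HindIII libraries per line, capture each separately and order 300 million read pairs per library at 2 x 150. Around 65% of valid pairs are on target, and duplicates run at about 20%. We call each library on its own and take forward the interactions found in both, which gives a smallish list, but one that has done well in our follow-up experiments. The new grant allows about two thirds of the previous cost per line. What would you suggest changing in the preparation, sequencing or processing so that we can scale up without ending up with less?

The biggest gain should come from calling each line's two libraries jointly, for example as replicates in CHiCAGO. Requiring independent calls in both loses many real contacts that narrowly miss the threshold once or, if you match exact fragments, are called a few fragments apart. Keep both preparations, take joint scores of at least 5, and retain calls seen in both as your top tier. For that tier, accept calls for the same bait within about 20 kb, keeping the original coordinates because this window is too coarse to pinpoint an enhancer. The gain varies with caller and dataset, so check the tolerance against nearest-call distances between your existing replicates.

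I would then order about 180 to 200 million pairs per library. Reads of 2 x 50 or 2 x 75 are sufficient for HindIII, so switch if they are cheaper, unless you need allele-specific analysis. Index the libraries before capture and pool four to eight per hybridization, within the kit's input limits, to cut bait costs. Your on-target and duplicate rates are healthy, so leave the rest of the preparation alone.

Before committing, have the existing twelve libraries downsampled to 150 and 200 million pairs, trimmed and called jointly. Choose the lowest depth that recovers your validated interactions and nearly all of your current list, allowing the same tolerance, with good enhancer enrichment among the additional calls. Test a few of those in follow-up too, as they may validate less often. Trial one pooled capture to check that duplicates stay acceptable.

If that still exceeds the budget, one deeper library per line is reasonable for a shared map across lines, but keep two if differences between individual lines matter.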